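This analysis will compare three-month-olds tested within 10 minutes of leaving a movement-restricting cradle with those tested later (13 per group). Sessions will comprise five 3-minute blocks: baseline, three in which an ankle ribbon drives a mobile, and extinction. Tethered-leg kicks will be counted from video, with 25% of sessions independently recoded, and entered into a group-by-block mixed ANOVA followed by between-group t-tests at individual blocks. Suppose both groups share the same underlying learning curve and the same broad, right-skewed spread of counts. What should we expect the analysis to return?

Let's draw one curve for both groups: kicking starts at baseline, rises while the ribbon drives the mobile, and then stays high briefly or falls during extinction. Each group gives us 13 noisy versions of that curve. Their sample means will separate here and there, especially if one group happens to contain a couple of vigorous kickers, but the true difference is zero at every block.

Could the skew manufacture significance? We have equal group sizes and identically shaped distributions, so the skew cancels in the difference between means. Extreme counts also enlarge the standard error. Our group tests should therefore stay near their nominal false-positive rate, or be slightly conservative. The main cost of the broad spread is low power.

Next, neighboring blocks probably correlate more strongly than distant ones, and variance may grow as kicking increases. That violates sphericity and can push the interaction's false-positive rate a few points above 5%. A Greenhouse–Geisser correction deals with this, and even without it a nonsignificant interaction remains much the likeliest outcome.

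Then we have five t-tests. If they were independent and uncorrected, our chance of at least one hit would be 1 minus 0.95 to the fifth power, or about 23%. Because the same infants contribute to every block, a rough figure is 10–20%. That is enough to distrust an isolated hit and apply a Holm correction, but most runs would still produce none.

So we should expect no significant group effect, no significant group-by-block interaction and no significant differences at individual blocks, along with a main effect of block if learning is strong enough relative to within-infant noise. We would report no detectable difference associated with time since leaving the cradle. With 13 per group, we have about 80% power only for differences of roughly 1.1 standard deviations, so that result alone would not establish equivalence.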